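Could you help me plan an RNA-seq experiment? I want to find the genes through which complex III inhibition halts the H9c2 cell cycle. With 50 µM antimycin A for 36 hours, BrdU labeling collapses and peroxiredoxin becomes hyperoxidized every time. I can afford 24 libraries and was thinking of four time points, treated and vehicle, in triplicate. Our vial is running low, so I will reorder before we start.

Save what is left in that vial, and compare lots before making libraries. At 50 µM, arrest can belong to a single lot of this fermentation product. Your replacement may give nearly normal growth with just as much hyperoxidation, leaving you no arrest to sequence.

1. Buy two more lots, including one from another supplier.
2. Pilot all three beside vehicle in each repeat, over several doses, in one serum batch. Seed low enough for unchecked growth, and verify by oxygen consumption that inhibition lasts 36 hours.
3. Measure BrdU, Annexin V/7-AAD and doublings, calculated as log2(final nuclei/initial nuclei). Compare each lot with vehicle separately, then confirm in another serum batch.
4. Blot ATF4, CHOP and HO-1 together. Excess induction by one lot warns that its own stress response could dominate your gene list.

If all lots arrest at doses that block respiration, and ideally myxothiazol does too, run your time course. If any blocks respiration throughout without arrest, inhibition alone is insufficient. In that case, spend the libraries comparing vehicle, an arresting lot and a nonarresting lot.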